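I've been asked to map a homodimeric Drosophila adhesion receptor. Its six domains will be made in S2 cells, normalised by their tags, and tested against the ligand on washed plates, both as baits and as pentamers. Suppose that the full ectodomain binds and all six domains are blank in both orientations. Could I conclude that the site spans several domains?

That inference rests on fragments of a dimer failing in one format. Dismantling a protein may cost it the pairing or the wash resistance that the format needs, without destroying the site. Both orientations use fragments and washes, so their agreement is weak reassurance. I could end up describing a composite site where one domain holds the main contacts.

A receptor domain can fail both ways on pentamer plates and yet show essentially normal affinity by surface plasmon resonance. Why is unresolved, and for this fly protein it's only a suspicion.

I'd write "binding not detected in the plate assay". Then I'd immobilise all six and the full ectodomain at equal molar density on a sensor chip, and inject freshly gel-filtered monomeric ligand at 0.1 to 10 times the intact KD. Specific, saturable binding with a similar KD would place the main site in that domain, despite its blank wells.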